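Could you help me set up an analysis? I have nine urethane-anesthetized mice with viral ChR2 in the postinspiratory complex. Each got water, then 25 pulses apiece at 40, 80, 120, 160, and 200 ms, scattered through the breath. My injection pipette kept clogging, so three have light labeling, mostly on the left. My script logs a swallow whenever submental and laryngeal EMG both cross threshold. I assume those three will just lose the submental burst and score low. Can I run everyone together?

Change the script first. Those three may keep the submental burst without swallowing, because thin, lopsided expression can recruit both muscle groups out of sequence.

For every trial, calculate laryngeal peak time minus submental peak time, and note whether activity continues after short pulses. Then fit burst duration against pulse duration within each mouse and pattern. Use these labels:

- A swallow has a positive lag, outlasts short pulses, and has a nearly flat slope.
- An atypical mixed response has two clear bursts confined to the light, a negative lag, and a rising slope.
- Laryngeal activation follows the pulse but is mainly laryngeal.
- No response means neither channel is recruited.

Review borderline trials by eye, and confirm that water swallows pass your timing rule without requiring equal amplitude. Only the first label counts toward swallow probability.

Have a blinded colleague count labeled cells on each side, compare totals and imbalance with response type, and present atypical mice separately. Support for this pattern is still slim, so let the traces decide whether your three show it.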